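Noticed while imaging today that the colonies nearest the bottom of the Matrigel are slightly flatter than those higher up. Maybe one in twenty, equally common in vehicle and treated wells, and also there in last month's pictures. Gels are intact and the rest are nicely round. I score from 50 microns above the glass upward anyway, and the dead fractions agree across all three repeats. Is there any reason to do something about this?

No, I'd carry on as you are. Colonies near the bottom of Matrigel often flatten a little because they touch or sense the stiff glass. Yours are uncommon, equally frequent in vehicle and treated wells, and were there last month. Your scoring already avoids that zone, and the dead fractions agree across three repeats, so there is no sign that they affect your result.

Keep the 50 micron cutoff the same in every well and state it in your methods. It is worth saving a representative image with today's notes as a reference for what normal looks like, but there is no need to repeat or rescore anything.

I'd only revisit it if the flattening became much more common, reached your scoring zone or began to differ with treatment, or if cells started spreading across the glass as a sheet. In that case, let a thin layer of cell-free Matrigel set for 15 to 30 minutes at 37 °C before adding the cell mixture, and check that your objective still has enough working distance. Adding that now would only change the geometry of an assay that is already working.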